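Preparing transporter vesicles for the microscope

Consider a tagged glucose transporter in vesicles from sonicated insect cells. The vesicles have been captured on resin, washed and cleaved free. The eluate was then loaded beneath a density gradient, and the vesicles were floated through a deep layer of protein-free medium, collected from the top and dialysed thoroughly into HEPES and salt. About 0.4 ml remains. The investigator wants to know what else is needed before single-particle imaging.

A cryo-EM image records everything in the ice, including whatever is dissolved around the vesicles. In a direct affinity eluate, that can include protease, residual proteins and small fragments. These probably explain why well-washed preparations sometimes show weak contrast, and why such eluates should be passed over a size-exclusion column and collected in the void.

Here, however, flotation followed cleavage. The buoyant membranes rose, while protease and other free proteins stayed in the dense loading zone. Dialysis then removed the gradient medium, which would itself have reduced contrast. The vesicles have already been separated from the soluble background, and a column would spend material repeating that work.

Proceed with ordinary grid preparation. Concentrate to about 30 µl in a 100 kDa filter and keep the sample on ice. Glow-discharge holey carbon grids at 15 mA for 30 seconds. Apply 2.5 µl at 4 °C and 100% humidity, wait 5 seconds, blot for 2–5 seconds and plunge into liquid ethane. Select the support and blot time by screening.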